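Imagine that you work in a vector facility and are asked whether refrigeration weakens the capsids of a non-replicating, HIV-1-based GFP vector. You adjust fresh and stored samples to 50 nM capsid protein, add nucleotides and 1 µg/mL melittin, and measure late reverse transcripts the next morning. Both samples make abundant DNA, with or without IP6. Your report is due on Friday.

Reporting that both have sturdy capsids would credit them with protection that leftover envelope may be providing. Limited evidence suggests that, below about 2.5 µg/mL at this input, melittin permits synthesis without exposing the need for IP6.

First confirm that the signal requires dNTPs. Then test fresh vector from 1 to 20 µg/mL melittin, with and without 40 µM IP6. Divide supplemented by unsupplemented late copies, and choose a dose where that ratio levels off high while supplemented yield holds, perhaps 10 µg/mL. Compare your storage conditions there.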